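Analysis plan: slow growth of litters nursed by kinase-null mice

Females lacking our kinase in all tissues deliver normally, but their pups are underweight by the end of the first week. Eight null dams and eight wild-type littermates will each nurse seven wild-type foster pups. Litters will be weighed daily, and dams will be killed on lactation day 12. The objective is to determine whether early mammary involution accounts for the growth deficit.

Thoracic #3 and inguinal #4 will both be primary samples from every dam. Litter growth reflects all five pairs, and #3 can regress while #4 retains normal markers, so #4 alone cannot exclude involution. Evidence for this divergence is sparse, and we will not presume which position is more vulnerable.

1. We will log pup deaths and suckled teats, and photograph every pair before dissection.
2. We will weigh #3, #4, and any abnormal gland with its control counterpart. None will be pooled, substituted or rejected for being small.
3. Left glands will be fixed and right glands frozen, after removing muscle from #3 and the node from #4. Asymmetric pairs will have each gland split between treatments.
4. Both positions will be scored for alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein.
5. Genotypes will be compared within position, with dams as replicates. A regional claim requires that each dam's #3 minus #4 difference depend on genotype.

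Alveolar loss with elevated pSTAT3, elevated cell death and lowered pSTAT5 at either position will count as involution. We will then review suckling logs for abandonment and examine virgin and late-pregnant glands for failed development.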